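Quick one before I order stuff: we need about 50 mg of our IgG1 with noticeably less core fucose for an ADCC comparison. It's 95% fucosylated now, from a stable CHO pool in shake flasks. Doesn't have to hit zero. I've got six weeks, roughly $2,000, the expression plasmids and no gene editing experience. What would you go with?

I'd add 2-fluoro-peracetyl-fucose (sold as 2F-Peracetyl-Fucose) to your existing pool. It depletes GDP-fucose, needs no new cell line, and usually cuts fucosylation substantially with little effect on growth or titer. A liter at 50 µM takes about 15 mg, which should fit your budget, but price the glycan analysis before ordering.

1. Make a 50 to 100 mM stock in dry DMSO and freeze it in aliquots.
2. In weeks one and two, run 30 mL flasks at 0, 25, 50 and 100 µM with matched DMSO. Harvest around day 7, purify a little on Protein A, and check fucose by reduced LC-MS or released glycans.
3. In weeks three and four, scale up the lowest dose that works. Aim for 100 mg in the harvest, or 500 mL at 0.2 g/L. Start treatment a passage early, since antibody made before the inhibitor takes hold stays fucosylated, and redose midway through a long fed-batch.
4. Use the last two weeks to purify and confirm glycans and aggregation.

Grow an untreated control alongside and purify it identically, because older material may differ in galactose or aggregate content. Use fresh or well-cleaned resin and run the control first, as even a few percent of afucosylated antibody raises ADCC. Check that your medium and feeds contain no added fucose, too.

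If the pilot disappoints, or you later need nearly zero fucose, express your plasmids transiently in FUT8 knockout CHO cells. That is most practical if you can borrow the line, since buying it or outsourcing could exceed your budget. Kifunensine is another easy fallback, but it gives high-mannose glycans, so you would no longer be testing fucose alone.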